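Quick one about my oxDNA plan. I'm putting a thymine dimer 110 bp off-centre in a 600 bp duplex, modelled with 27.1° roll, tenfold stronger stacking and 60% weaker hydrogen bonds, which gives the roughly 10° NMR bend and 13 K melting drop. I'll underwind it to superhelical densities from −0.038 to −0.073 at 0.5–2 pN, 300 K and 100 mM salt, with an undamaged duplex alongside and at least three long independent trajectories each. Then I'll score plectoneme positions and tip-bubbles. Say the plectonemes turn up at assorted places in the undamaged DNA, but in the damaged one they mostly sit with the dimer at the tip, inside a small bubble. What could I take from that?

I start from what oxDNA was built for, which is ordinary DNA whose behaviour follows from stacking, pairing and backbone mechanics. It captures twisting, bending and melting well, but knows no photochemistry, so the lesion's properties must be supplied. Here the two that matter, local bending and weakened pairing, have both been calibrated.

Could the result hinge on that calibration, given that reported bend angles disagree? A plectoneme tip must bend sharply, and a bubble there both provides a hinge and absorbs undertwist, so the site that opens most easily is favoured. A 10° bend is at the modest end, and a larger one should strengthen the preference. To lose it, I would need to remove most of the destabilisation, contradicting the melting drop. I would expect other reasonable parameters to change the occupancy and threshold without reversing the effect.

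I also wonder about plectonemes simply sticking where they form, but independent runs converging on an off-centre site, while the controls scatter, argue against that.

So I would conclude that, in this model and these conditions, the dimer pins plectonemes by favouring a kinked tip-bubble. That predicts that underwinding leaves the lesion open and exposed at a tip, which could help repair proteins find it, although recognition itself has not been tested.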